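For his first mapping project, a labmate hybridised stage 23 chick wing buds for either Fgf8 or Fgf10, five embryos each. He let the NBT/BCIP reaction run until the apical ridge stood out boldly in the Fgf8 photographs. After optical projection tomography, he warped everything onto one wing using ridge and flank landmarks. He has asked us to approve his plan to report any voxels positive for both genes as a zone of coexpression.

We should ask for a revision. Such bold staining blanks out the ridge in the autofluorescence scan, depriving the warp of its guide. Ridge signal then tends to sink into the mesenchyme instead of standing off from it, so he should expect false overlap with Fgf10. Five embryos with the same defect will not average it away.

He should repeat Fgf8 with a peroxidase-linked antibody and fluorescent tyramide, without glutaraldehyde, and titrate the Fgf10 colour so that anatomy remains intact. He should then fit a thin-plate spline to an unstained stage 23 reference fixed in 4% paraformaldehyde and 0.2% glutaraldehyde, check the fit, warp the signal and take the median across embryos.

A known ridge-only and mesenchyme-only pair, processed identically, will show how deep spurious overlap runs. He needs that check because support for the fluorescent approach is only qualitative, and it still cannot reliably distinguish touching layers. Before reporting coexpression, he must see it in a double-labelled bud or confirm the layers in sections.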